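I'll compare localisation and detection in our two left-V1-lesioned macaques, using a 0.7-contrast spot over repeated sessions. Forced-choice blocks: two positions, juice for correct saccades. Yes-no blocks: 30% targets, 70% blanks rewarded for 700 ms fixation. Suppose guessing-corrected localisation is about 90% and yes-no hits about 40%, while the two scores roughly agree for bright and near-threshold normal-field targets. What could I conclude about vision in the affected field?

A yes-no hit depends on both a visual signal and a decision to leave fixation, whereas forced choice requires only choosing the likelier position. Because fixation pays on 70% of yes-no trials, a monkey with ordinary weak vision might withhold saccades and produce a gap for economic reasons.

The size of that effect can be estimated roughly. A corrected score of 90% means 95% correct, or a d′ of about 2.3. With that sensitivity and equal rewards, an observer maximising juice would still hit roughly 70 to 80% of targets. Falling to 40% requires much more caution than the schedule warrants. More directly, if the affected field simply provided faint normal vision, near-threshold normal-field targets should show a similar gap under the same rewards. They do not, so a general reluctance to respond is a poor explanation.

Light scattered into the intact field could also support localisation. However, it would act as a weak normal-field stimulus, for which the two scores agree, so it does not readily explain the dissociation either.

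A cautious criterion specific to the affected field remains possible. That would itself be a difference in how the animals treat signals from that field, but it limits claims about mechanism. False alarms on blanks, ideally at several target probabilities, would show whether detection sensitivity is also lower than localisation sensitivity.

The supported conclusion is that these two monkeys have a blindsight-like dissociation. The affected field retains enough visual information to guide accurate saccades, yet they often report those targets as absent, in a way that weak normal vision and the reward schedule alone do not explain. This is a behavioural finding, and it does not establish that they have no visual experience.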